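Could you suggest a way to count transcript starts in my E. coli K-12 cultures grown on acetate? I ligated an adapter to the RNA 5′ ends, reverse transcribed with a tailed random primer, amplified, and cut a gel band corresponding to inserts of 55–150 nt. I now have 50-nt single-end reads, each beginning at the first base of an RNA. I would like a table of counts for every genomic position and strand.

Your 55-nt minimum rests only on the gel, which can let shorter inserts through. About half your reads could contain 3′ adapter and fail end-to-end alignment. Search the raw reads for your primer tail, trim it without touching the 5′ ends, and align everything. For failures, shorten the 5′ prefix one base at a time until it matches exactly, stopping near 14–16 nt. Count first bases by strand and insert length, separating full-length reads, adapter-confirmed short inserts and other rescued prefixes, because short and long inserts can come from different loci.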